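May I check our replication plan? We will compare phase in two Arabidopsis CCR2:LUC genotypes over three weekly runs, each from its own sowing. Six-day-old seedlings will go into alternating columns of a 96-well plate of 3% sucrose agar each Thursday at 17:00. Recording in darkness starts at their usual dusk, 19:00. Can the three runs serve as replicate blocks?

When samples are measured on different dates, I ask where they spent the interval, because earlier housing can change later responses. Nematodes reared warm, for instance, largely fail to form certain granules under a heat shock that works in cooler-reared animals.

For seedlings, the concern is additional light/dark cycles after loading. These weaken rhythms, increase failed fits and shift peaks about an hour later each, so queued plates can disagree systematically. But that requires loaded plates to sit through such cycles. Yours all start two hours after transfer, at the same age, with none.

Use the three runs as blocks and keep your schedule. Fit the same window in each, report failed fits as usual, and estimate the genotype difference within runs.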